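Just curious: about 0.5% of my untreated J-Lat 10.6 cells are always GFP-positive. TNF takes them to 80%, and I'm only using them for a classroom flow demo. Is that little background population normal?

Yes, that's completely normal. J-Lat 10.6 cultures usually have a small GFP-positive population, often up to a few percent, because the latent promoter occasionally fires and Tat amplifies the burst. A 0.5% background rising to 80% with TNF means your cells are behaving very well.

For the demo, keep your current conditions, with a few things in mind:

- Set the GFP gate just above the main untreated population, so students can see the rare positives. About 20,000 live single cells will give you roughly 100 of them.

- Show a dot plot of GFP against side scatter, since 0.5% nearly disappears on a histogram.

- Keep the culture below about a million cells per mL beforehand, and save a good pair of data files in case the cytometer misbehaves.

That little population also makes a nice discussion question: why would cells from one clone, in the same flask, behave differently?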